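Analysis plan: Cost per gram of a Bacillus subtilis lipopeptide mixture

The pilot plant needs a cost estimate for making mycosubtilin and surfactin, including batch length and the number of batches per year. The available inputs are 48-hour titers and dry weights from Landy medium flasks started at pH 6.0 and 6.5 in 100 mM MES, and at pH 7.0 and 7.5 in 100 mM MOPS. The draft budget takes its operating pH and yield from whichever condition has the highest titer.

Costing will wait for a repeat screen, because MES can depress these products severalfold and may have hidden the cheapest operating pH. All four conditions will receive 100 mM MOPS alone, with the extra drift accepted and recorded. Since support for MES inhibition is limited, MES and unbuffered flasks at pH 6.5 will serve as checks.

Sampling will continue at 12-hour intervals for 72 hours or more, as surfactin can build late while mycosubtilin falls. We will then divide batch cost by recoverable grams for each pairing of pH and harvest time.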